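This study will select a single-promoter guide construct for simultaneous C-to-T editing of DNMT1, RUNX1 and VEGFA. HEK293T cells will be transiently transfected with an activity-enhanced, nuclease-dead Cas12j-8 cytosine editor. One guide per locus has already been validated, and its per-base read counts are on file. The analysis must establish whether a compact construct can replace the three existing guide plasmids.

The editor's RuvC site is inactive, and Cas12j uses that same site to process pre-crRNA in vitro. This does not justify adding processing elements by default. In HEK293T cells, guides separated only by repeats edit about as efficiently as single guides, and editing continues without a 3′ HDV ribozyme. Our primary candidate will therefore contain only U6, three repeat-spacer units and a terminator.

Since this behavior is not widely established, replicate transfections will include the candidate, each guide alone and the three plasmids mixed. Editor DNA and total guide DNA will be constant.

For each locus, we will choose one cytosine in advance and divide its editing with the candidate by its editing with each control. We will accept the candidate if it matches the mixture within replicate variation at all loci.

A deficit shared by candidate and mixture will prompt checks of guide dose and competition for the editor. A deficit confined to the candidate will prompt exploratory changes to spacer order or the 3′ end, followed by internal tRNAs. We will not interpret editing as proof that the protein processes RNA.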